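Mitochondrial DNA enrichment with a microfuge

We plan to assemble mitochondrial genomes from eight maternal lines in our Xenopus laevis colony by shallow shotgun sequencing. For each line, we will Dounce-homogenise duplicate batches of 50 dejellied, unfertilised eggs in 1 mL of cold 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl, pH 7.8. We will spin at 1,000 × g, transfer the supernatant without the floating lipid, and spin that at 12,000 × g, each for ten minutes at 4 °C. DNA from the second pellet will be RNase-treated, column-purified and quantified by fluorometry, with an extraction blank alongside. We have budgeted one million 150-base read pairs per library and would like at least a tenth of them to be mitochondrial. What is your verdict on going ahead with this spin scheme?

An unfertilised Xenopus egg is unusually favourable material. It carries only picograms of nuclear DNA, against a few nanograms of mitochondrial DNA stockpiled for the embryo. The usual difficulty with crude mitochondrial pellets, where a few broken nuclei swamp the preparation, hardly applies. The egg is arrested in meiosis and has no intact nucleus to spin out, but even if all its chromosomes reached your second pellet, they would contribute very little.

The other possible sources of DNA are yolk, adhering maternal cells and bacteria. Yolk is abundant enough that DNA associated with it could dilute a whole-egg extract, but the dense platelets should mostly pellet at 1,000 × g, and you discard them. Follicle cells are left behind at ovulation, and dejellying removes much of the material stuck to the outside, including bacteria. Some pigment will probably follow the mitochondria, but it contributes no reads, and the column should reduce its carryover.

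You will lose some mitochondria with the yolk and the lipid. That should cost yield without changing the consensus sequence, since there is little reason for the lost organelles to differ genetically from those you keep. The free mitochondria should pellet well at 12,000 × g in that buffer. Fifty eggs ought to start you with something like 100 to 200 ng of mitochondrial DNA, so even modest recovery is enough for a standard low-input library. The large store of egg RNA is already dealt with by RNase treatment and fluorometry.

At your minimum of one tenth, 100,000 read pairs provide 30 million bases for a genome of about 17.5 kb, or roughly 1,700-fold coverage before duplicates and overlap. Even a tenfold shortfall would leave ample depth, and nuclear copies of mitochondrial sequence should be far too scarce to affect the consensus.

I am confident that you can expect to clear ten percent, probably by a wide margin. Go ahead with the spin scheme as written.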